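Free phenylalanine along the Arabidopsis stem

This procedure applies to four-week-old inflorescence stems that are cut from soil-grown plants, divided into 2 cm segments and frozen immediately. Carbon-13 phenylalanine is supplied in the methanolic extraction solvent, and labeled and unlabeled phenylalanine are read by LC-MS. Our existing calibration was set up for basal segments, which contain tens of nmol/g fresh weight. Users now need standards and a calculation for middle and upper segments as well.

Use the existing calibration at every height. A lower range for labeled phenylalanine is needed when living stems drink it through a cut end, because the lignifying base appears to capture it and leaves far less for the tissue above. Here the label arrives in the extraction solvent, so every sample receives the same amount directly. Native phenylalanine is fairly uniform along the stem, and ordinary internal standard quantification applies.

1. Pool segments from the same height and prepare at least three independent replicates. Pooling supplies enough tissue, and replication shows biological variation.
2. Grind under liquid nitrogen and weigh similar portions without thawing. Keeping the powder frozen prevents enzymes from changing the pool.
3. Add the same volume of cold, labeled solvent to each portion. Aim for a label amount near the expected native amount, such as 1.5 nmol for 50 mg of tissue, so that both peaks are easy to measure.
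4. Mix, extract and centrifuge all tubes alike. Both forms of phenylalanine suffer the same subsequent losses, which preserves their ratio.
5. Prepare the usual unlabeled standards with the same amount of internal standard. Include a blank containing only labeled solvent to reveal any unlabeled background.
6. Inject samples in random order, with a check standard at intervals. This keeps instrument drift from resembling a trend with height.
7. Convert each unlabeled-to-labeled peak area ratio to nmol using the curve, then divide by fresh weight in grams. With equal responses, a ratio of 1.2 with 1.5 nmol of label and 0.050 g of tissue gives 36 nmol/g.
8. Inspect the labeled peak areas and repeat any sample that is anomalous or outside the curve. A weak labeled peak here points to pipetting error, sample loss or ion suppression.
9. Report the mean and spread for each height, so that differences can be judged against replicate variation.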